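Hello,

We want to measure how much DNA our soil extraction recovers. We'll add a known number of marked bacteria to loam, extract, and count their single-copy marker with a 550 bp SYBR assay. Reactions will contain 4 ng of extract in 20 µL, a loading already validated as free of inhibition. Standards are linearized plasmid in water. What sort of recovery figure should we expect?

**Reply**

Humic inhibition would lower the figure, but you have excluded it at that loading.

Notice instead that you are measuring something in a crowded mixture against the same thing on its own. If isolation weakens the reference's response, everything measured against it looks larger.

With long amplicons, DNA-poor wells can amplify less efficiently, possibly through adsorption to plastic or a lack of crowding. Your plasmid wells qualify, and your extracts, at 0.2 ng/µL, don't. Recovery may therefore read severalfold high, even above 100%. A believable figure could disguise a poor extraction, and an acceptable standard curve won't warn you.

Put 1 µL of 1 ng/µL non-target DNA per 20 µL reaction into the common master mix, blanks included. Choose a carrier your primers can't bind. Because not every mix responds, fit four to six exponential cycles of each amplification curve, and calculate recovery only once standards and extracts show matching efficiencies within 70–110%.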